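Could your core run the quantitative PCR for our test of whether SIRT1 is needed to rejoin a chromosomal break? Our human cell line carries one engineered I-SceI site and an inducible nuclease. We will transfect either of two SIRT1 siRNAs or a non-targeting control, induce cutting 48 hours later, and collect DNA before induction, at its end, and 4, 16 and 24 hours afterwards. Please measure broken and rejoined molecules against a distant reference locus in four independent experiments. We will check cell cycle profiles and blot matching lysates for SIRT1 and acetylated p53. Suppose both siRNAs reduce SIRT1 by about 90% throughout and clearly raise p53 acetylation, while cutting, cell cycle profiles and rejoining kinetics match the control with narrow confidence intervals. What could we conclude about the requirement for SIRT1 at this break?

An unchanged repair curve is informative only if the perturbation worked and the assay could have revealed a delay. Here two siRNAs remove about 90% of SIRT1 throughout the experiment, and increased p53 acetylation indicates that its activity has fallen too. It is unlikely that both would have off-target effects that exactly cancel a repair defect. Matching cell cycle profiles argue against a shift between repair pathways caused by altered cycling, while equal cutting gives the groups the same starting burden. Several sampling times and narrow intervals leave little room for a substantial, sustained delay.

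The remaining tenth of the protein is harder to dismiss. SIRT1 is an enzyme, so each molecule can act repeatedly, and each cell has only one engineered site to repair. A small residual pool could plausibly supply everything needed there, especially if it is concentrated at damaged chromatin. The p53 result does not exclude this. Keeping a substrate deacetylated throughout the nucleus may demand far more enzyme than servicing a single break, so one function could fail while the other remains fully supported.

Consequently, cells that need no SIRT1 for rejoining and cells that need only a little could produce identical curves. Further replicates would tighten the intervals without separating those explanations, and the facts give no strong basis for choosing between them. Establishing dispensability would take complete loss, such as a verified knockout. The PCR also reports whether ends have been joined, which leaves the sequence accuracy of the junctions unsettled.

The core should run the assay as proposed, because it answers a useful, narrower question well. The supposed results would support, with good confidence, the statement that depleting SIRT1 by about 90%, enough to raise p53 acetylation, does not measurably alter rejoining at this site over the times sampled. The report should give the largest defect compatible with the intervals and stop short of saying that SIRT1 is not required.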